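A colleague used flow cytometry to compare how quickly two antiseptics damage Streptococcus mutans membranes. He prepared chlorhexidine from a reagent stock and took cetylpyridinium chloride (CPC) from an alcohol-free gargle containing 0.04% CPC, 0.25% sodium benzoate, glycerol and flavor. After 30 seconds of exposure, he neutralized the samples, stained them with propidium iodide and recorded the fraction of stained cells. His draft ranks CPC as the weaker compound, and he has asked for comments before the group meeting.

The ranking is premature because CPC was never tested by itself. It arrived with benzoate, a preservative that can markedly reduce its activity. The likely reason is that the anion favors micelle formation and lowers free surfactant. Any such loss occurs in the exposure tube, so careful gating and large event counts cannot reveal it.

I recommend the following revision.

1. Go through the gargle's complete composition for aromatic or hydrophobic anions. The conversion mM = 10,000 × percent (w/v) / molecular weight gives roughly 17 mM sodium benzoate (144 g/mol) against 1.2 mM CPC (340 g/mol), an excess of about fifteenfold.
2. Above all, repeat the exposure with reagent CPC at 0.04%. In the same session, run the gargle, CPC with 0.25% sodium benzoate, CPC with any other suspect, and preferably the vehicle. Hold cell density, pH, organic load and timing constant.
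3. Quench every tube at 30 seconds and verify that the quench works. Use counting beads to check cell recovery, and use live and killed controls to confirm that residues from each liquid do not alter staining.
4. Calculate log10(intact cells per mL in the control / intact cells per mL after treatment), processing both alike. A lower value with benzoate, outside the spread of independent cultures, indicates inhibition. If both samples fall to the gate's background level, use a briefer exposure or dilute both before ruling it out.
5. See whether CPC plus the excipients matches the gargle. A mismatch would suggest further interactions or a different CPC content.

Only the reagent CPC result belongs in a ranking of compounds. For the meeting, relabel the existing bar as the gargle and say that CPC alone is probably stronger. Do not adjust its height. Benzoate's effect rests on a small body of virus work, and its size in this bacterial assay remains to be measured.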